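When you follow chromatin maturation in budding yeast released from G1, EdU labelling that works in wild type may activate the checkpoint and severely disrupt S phase in the CAF-1 mutant cac1Δ. The evidence is only qualitative, but labelling both strains identically could cost you the time course or make label stress look like an assembly defect.

Without EdU, cac1Δ replicates with roughly wild-type timing. One possible explanation for the disruption is that the mutant tolerates EdU-containing DNA poorly. Alternatively, prolonged labelling may stress every strain engineered for rapid EdU uptake, with cac1Δ merely crossing a threshold.

Before a time course, release both strains with and without your intended EdU dose. Follow DNA content by flow cytometry and, if possible, blot for Rad53 phosphorylation. Do the same for other assembly mutants or thymidine analogues, where the problem is not established. If the mutant is equally delayed without label, investigate the strain or synchronization. If EdU disturbs either strain, reduce exposure and retest, or move both to isotopes.

One workable isotope method is to grow cells at 30°C in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate. Arrest with alpha factor for 90 minutes in heavy medium and 60 in light, then release into light medium at 23°C. Fix timed samples with formaldehyde, digest with MNase and spin the purified DNA in CsCl (1.4 g per gram of buffer) at 65,000 rpm for 50 hours, 50,000 for 18 and 28,000 for 3.5. Expect about a third of EdU's enrichment, and to miss the youngest chromatin.

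Compare replicated heavy-light with unreplicated heavy-heavy DNA from the same digest, and confirm spacing from dinucleosome lengths. In isotope-labelled cac1Δ, average nascent nucleosome spacing widens by about 5 bp in mid S phase, then largely recovers.

EdU remains right for the first S phase in wild type, where 50 μM gives maturation timing consistent with isotopes. In asynchronous cac1Δ cultures, a 10-minute, 100 μM pulse gives a usable snapshot of nascent chromatin defects, though it is not established as stress-free. Total chromatin needs only ordinary MNase-seq.

For a mutant time course, compare S phase with and without EdU first, then give both strains a label that leaves their replication undisturbed.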